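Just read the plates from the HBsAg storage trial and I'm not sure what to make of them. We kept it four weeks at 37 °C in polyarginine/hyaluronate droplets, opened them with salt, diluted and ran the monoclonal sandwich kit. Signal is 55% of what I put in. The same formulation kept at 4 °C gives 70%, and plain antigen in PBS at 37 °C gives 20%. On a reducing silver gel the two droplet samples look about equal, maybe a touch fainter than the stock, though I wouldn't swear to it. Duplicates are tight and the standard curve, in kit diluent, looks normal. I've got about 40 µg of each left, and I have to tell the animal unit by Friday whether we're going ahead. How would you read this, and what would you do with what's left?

This looks like real protection, and I'd plan to go ahead. The heated droplets retain about 79% of their cold control's signal (55/70), against 20% of input in PBS. The 30% missing at 4 °C is probably polymer interference or incomplete release, since droplets can reform on dilution. Handling loss or epitope damage is also possible, and a reducing silver gel can't settle it.

Before Friday, I'd spend about 5 µg of each:

1. Spike stock into dissolved blank droplets and process it identically, alongside stock in kit diluent. Recovery near 70% implicates the matrix, so use matrix-matched standards.
2. Assay serial dilutions, making the first in high salt. Rising back-calculated recovery also indicates interference.
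3. Spin a released aliquot and extract the pellet and tube with stronger salt. If antigen appears, strengthen the release and use low-binding tubes.
4. If you're using alum, check adsorption, because hyaluronate may compete. Poor binding calls for polymer removal in high salt.

Keep the rest unopened at 4 °C. If the gap remains unexplained, treat it as a processing loss, which needn't stop the study. One monoclonal kit can't establish immunogenicity, so compare both droplet samples, fresh stock and heated plain antigen at equal nominal doses and matched salt. Leftover polymer might lower IgG on alum even without heating, though that's uncertain for your pair, so if the cold droplets trail fresh stock, try removing it. Eight mice given two 1 µg doses need 16 µg per group, plus overage.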